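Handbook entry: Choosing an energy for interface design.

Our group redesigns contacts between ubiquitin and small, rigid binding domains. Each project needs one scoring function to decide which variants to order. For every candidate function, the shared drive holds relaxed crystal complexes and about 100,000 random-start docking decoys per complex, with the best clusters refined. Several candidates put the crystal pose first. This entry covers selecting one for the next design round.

1. Treat the existing rankings as unconfirmed. Short searches can miss deeper false funnels, and design would then optimise a faulty score. Polishing known clusters cannot exclude unvisited ones.
2. Generate competitors by low-resolution, rigid-body replica exchange, which lets partners detach and rebind elsewhere. Use three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance and a loose restraint against drifting.
3. Run four independent simulations of five million steps, swapping and saving every 1,000. Cap the contact reward at −10 in two, because uncapped scoring overfavours large interfaces.
4. Drop the hottest level and interchain scores above +10. Refine everything else under each candidate, since coarse rankings are unreliable.
5. Refine the native placement 1,000 times identically, for a fair reference, and plot interface energy against interface RMSD.
6. Confirm repeated rebinding and agreement between simulations, since an unconverged search cannot support a pass.
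7. Choose a function whose native basins stay clearly lowest. Keep that choice provisional, because coarse sampling can still bypass all-atom minima.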